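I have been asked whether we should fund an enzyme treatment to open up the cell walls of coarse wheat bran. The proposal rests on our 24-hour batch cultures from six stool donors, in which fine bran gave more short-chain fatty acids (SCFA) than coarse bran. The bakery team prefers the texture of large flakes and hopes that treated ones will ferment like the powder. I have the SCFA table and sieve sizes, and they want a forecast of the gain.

Most people would start by taking the fine-minus-coarse gap as the gain available from better nutrient access. But treated flakes will still be large, and part of that gap may depend on size itself. Particles that feed nothing can modestly raise SCFA, with fine ones raising it most, even after 24 hours in 5% glucose. They may offer attachment sites or niches, though that is unproven. My forecast therefore needs an inert comparison.

1. I will repeat the bran cultures at 20 mg in 2 mL of minimal medium with 0.05% glucose, including a bran-free control.
2. I will prepare washed glass beads matching both sizes, at several masses from 0 to 500 mg per tube.
3. All bead tubes and their bead-free controls will get the same dissolved sugar. This matters most, because starved cultures would hide the effect and falsely reassure us. I will use 5% glucose, plus a series at a concentration giving roughly the bran's yield.
4. I will inoculate everything at 1% from overnight cultures of the same six donors and incubate anaerobically at 37°C for 24 hours.
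5. I will fit SCFA ~ bead size + bead mass + (1 | donor), looking for a rise with mass and a fall with diameter. Alkali from glass could mimic this, so I will check pH in sterile and inoculated tubes and try a second material.
6. I will compare the bead and bran size gaps at similar surface area, using sphere area = 6 × mass / (density × diameter).

Any subtraction will be rough, since shape, surface chemistry and carbon supply differ, and I cannot deduct a 500 mg bead effect from 20 mg of bran. The matching and leaching checks are untested precautions. Results also vary between labs, so I need our own measurement. If beads reproduce part of the gap, I will lower the forecast.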